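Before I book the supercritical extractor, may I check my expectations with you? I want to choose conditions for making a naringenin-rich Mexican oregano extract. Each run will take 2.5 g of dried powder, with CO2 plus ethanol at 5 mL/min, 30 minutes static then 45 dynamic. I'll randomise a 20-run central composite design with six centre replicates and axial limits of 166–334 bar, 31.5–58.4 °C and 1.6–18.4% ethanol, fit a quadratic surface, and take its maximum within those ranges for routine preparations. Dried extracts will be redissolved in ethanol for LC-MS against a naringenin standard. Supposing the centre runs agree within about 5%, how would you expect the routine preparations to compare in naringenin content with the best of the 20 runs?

I'd expect the routine preparations to be about as rich in naringenin as your best run, and possibly a little richer. I wouldn't count on a large gain, and falling a few percent short would be unremarkable.

My reasoning is that the design already samples the region well, so one of its runs will probably be fairly near the optimum. The highest of 20 measurements also tends to have had some luck. With about 5% scatter, it could easily read several percent above what those settings would give on repetition.

Could the quadratic send you to a poor combination that you never ran? It would need either a sharp feature that it cannot follow or effects so small that it mostly fits noise. Naringenin is fairly polar and dissolves poorly in neat CO2, so going from 1.6% to 18.4% ethanol should have an effect far larger than 5%. Pressure and temperature should act more gently and smoothly through density and solubility. A quadratic usually approximates that well enough, and you have ten coefficients supported by 20 runs, with replicates for a lack-of-fit test. If the top is so flat that noise moves the fitted maximum around, missing its exact position costs little. The predicted number would be least reliable with all three settings at their extremes, but even there I'd expect a good extract if the trends lead that way.

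Since you want a rich extract, fit milligrams of naringenin per gram of dried extract. Extra ethanol also brings out other material, so the settings for greatest content may differ from those for greatest recovery from the powder.

I'd go ahead and book it. Use the fitted optimum with the same powder lot, and take the mean of your first three preparations as your working value for content.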